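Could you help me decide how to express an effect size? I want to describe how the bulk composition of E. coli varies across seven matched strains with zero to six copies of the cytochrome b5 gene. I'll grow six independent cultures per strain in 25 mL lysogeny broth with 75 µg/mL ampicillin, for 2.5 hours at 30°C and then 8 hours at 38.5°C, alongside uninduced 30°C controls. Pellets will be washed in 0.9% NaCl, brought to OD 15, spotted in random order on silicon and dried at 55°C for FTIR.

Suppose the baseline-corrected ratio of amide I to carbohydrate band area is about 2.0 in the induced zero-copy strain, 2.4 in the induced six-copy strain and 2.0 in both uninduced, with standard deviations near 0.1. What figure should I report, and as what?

The band ratio measures protein relative to carbohydrate and largely cancels differences in film thickness. The uninduced strains agree, so the natural comparison is six copies against zero under induction, which also matches the heat treatment.

Could different medium pH explain the gap? Matched strains in the same broth should drift similarly, and washing removes the spent medium before measurement. Any small pH difference caused by expression would be part of the strain's response, so it doesn't undermine a description of bulk composition.

The difference is 0.4, or 20% of 2.0. With six cultures per strain and standard deviations near 0.1, its standard error is about 0.06, giving a 95% confidence interval of roughly 0.27 to 0.53. Plot the intermediate strains alongside to show the shape of the trend.

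Report a 20% higher amide I to carbohydrate band-area ratio in the induced six-copy strain than in the induced zero-copy strain (2.4 versus 2.0, 95% confidence interval roughly 13–27%), described as a shift in bulk composition toward protein relative to carbohydrate.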